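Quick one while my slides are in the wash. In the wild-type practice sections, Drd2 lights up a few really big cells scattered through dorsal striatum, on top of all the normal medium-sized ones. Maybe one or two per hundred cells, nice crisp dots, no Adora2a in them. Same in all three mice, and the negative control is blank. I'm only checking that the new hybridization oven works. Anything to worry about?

No, those are almost certainly cholinergic interneurons. They're large, make up about 1 to 2% of striatal neurons, and normally express Drd2 without Adora2a. Crisp dots in the expected cells across three mice, with a blank negative control, mean the oven is doing its job, so carry on with your washes.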